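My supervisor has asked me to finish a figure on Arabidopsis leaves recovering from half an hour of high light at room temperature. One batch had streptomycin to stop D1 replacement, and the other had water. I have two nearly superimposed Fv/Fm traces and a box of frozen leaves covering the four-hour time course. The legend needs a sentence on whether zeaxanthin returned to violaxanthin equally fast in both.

I should run HPLC on both batches before writing that sentence. Superimposed traces cannot answer it, because streptomycin can delay epoxidation without any extra photoinhibition. The enzyme's nuclear gene is no assurance either, as the delay seems indirect and may stem from halted repair.

For each time, I'll convert zeaxanthin, antheraxanthin and violaxanthin to percent de-epoxidation, 100 × (Z + 0.5A)/(V + A + Z). Equal peaks with treated leaves ending around ten points higher would suggest slowing. This isn't firmly established, so I'll judge any gap against my replicate scatter.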